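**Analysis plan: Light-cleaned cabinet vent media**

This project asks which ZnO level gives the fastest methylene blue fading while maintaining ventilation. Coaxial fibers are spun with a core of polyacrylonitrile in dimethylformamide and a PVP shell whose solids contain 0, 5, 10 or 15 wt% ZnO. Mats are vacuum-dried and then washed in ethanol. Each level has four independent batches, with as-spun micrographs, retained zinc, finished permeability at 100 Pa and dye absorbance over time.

We will compare the shell loadings as designed. Shell-borne ZnO threatens airflow when it surrounds uncured silicone, whose fibers can coalesce on washing. Polyacrylonitrile becomes solid through solvent loss alone, so a separate arm with particles attached afterward is unnecessary.

For each batch, we will estimate the fading rate as the slope of ln(initial absorbance/current absorbance) against time, subtracting the mean rate of the illuminated blanks. We will report rate, permeability and retained zinc with confidence intervals across batches, then select the fastest formulation that meets the cabinet's airflow requirement.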